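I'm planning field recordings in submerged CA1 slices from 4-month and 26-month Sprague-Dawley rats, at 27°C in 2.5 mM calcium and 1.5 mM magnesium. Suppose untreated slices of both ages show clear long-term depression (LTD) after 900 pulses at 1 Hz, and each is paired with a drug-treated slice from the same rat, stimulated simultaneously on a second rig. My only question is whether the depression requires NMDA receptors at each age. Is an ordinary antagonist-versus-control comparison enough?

Yes, that design answers your question.

The scheduling problem with this preparation arises when you compare the amount of LTD between ages. LTD is absent for roughly the first three hours after slicing. Aged slices lag well behind adult ones at 3–5 hours, then largely catch up by 5–7. Measuring an age difference therefore requires matched times and separate results for both windows.

You are asking only about receptor dependence, and your simultaneous controls already show LTD. There is something to block, and the treated slice has been out of the animal just as long as its partner. In Sprague-Dawley slices of both ages, 80 µM D-APV blocks this LTD whenever it appears, so a second window would add nothing you need.

Go ahead as usual:

1. Keep the recovery period and recording conditions under which your controls show LTD.
2. Randomly assign one slice of each pair to 80 µM D-APV and the other to ordinary solution. Alternate which rig gets the drug.
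3. Wash the antagonist in before induction, and collect about 20 minutes of stable baseline from both slices.
4. Deliver the 900 pulses to both together, keeping D-APV present throughout the train.
5. Resume test stimulation and follow both responses for the same period, such as an hour.
6. Express each field potential slope as a percentage of its own baseline, averaging over a final interval chosen in advance.
7. Compare treated and untreated slices within each age. If a rat supplies several pairs, average their differences so that it counts once.

If the controls stay depressed while their treated partners return to around baseline, conclude that the LTD requires NMDA receptors at that age.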